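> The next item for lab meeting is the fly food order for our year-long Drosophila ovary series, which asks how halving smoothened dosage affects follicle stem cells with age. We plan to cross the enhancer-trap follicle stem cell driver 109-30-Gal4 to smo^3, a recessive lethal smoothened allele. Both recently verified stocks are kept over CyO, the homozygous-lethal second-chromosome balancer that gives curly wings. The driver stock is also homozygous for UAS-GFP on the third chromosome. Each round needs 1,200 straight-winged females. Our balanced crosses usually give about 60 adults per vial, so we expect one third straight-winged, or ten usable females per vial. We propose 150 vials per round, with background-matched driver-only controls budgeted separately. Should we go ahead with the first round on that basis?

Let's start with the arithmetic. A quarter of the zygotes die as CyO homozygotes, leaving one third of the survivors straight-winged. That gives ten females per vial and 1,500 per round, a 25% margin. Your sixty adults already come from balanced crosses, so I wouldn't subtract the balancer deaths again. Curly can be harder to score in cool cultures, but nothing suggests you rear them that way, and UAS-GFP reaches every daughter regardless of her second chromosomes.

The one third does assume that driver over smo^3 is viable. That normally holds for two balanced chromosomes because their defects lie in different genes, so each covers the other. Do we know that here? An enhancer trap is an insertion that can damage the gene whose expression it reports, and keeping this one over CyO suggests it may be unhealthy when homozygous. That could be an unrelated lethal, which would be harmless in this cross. It could also be the insertion itself, which would be equally harmless unless the damaged gene were the one mutated on the opposite chromosome. Your lethal allele is specifically in smoothened, and nothing you describe places the driver there. The second chromosome carries thousands of genes, so sharing it is very weak evidence, and follicle stem cells express far too many genes for the expression pattern to single out this one. I therefore expect the driver chromosome to supply a working copy of smoothened, and the smo^3 chromosome to cover whatever the driver lacks.

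Your stocks answer the other viability questions. The smo^3 over CyO flies already live with one working copy of smoothened, and the driver stock already tolerates Gal4 with two copies of UAS-GFP, whereas these daughters will have only one. Both stocks were recently verified, so a mix-up is unlikely.

At ten usable females per vial, 120 vials would just meet the target, and 150 will still meet it if the yield slips to eight. Go ahead with the first round at 150 vials, expecting about 1,500 straight-winged females, with the controls budgeted separately as planned. Note the yield per vial as you collect, and use it to adjust later food orders.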